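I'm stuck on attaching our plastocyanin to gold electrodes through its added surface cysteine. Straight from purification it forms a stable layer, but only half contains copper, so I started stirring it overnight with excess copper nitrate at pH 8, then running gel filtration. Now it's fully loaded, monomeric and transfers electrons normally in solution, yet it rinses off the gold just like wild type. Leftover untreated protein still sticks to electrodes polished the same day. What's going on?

Your loading step has most likely oxidized the surface cysteine. Free copper catalyzes thiol oxidation by air, and overnight stirring at pH 8 favors it. Since the protein is monomeric, and disulfides generally still bind gold, the likely product is a sulfinic or sulfonic acid, neither of which anchors. The buried cysteine in the copper site is protected, so electron transfer remains normal.

To check, compare treated and untreated protein by intact mass under denaturing conditions, looking for gains of 32 or 48 Da. For a quick bench test, treat a little with 1 mM TCEP and 1 mM EDTA for 30 minutes, desalt, and try the electrode again. If binding returns, the thiol was reversibly blocked or holding stray copper, and you can rescue the batch. If it doesn't, overoxidation is likely and effectively permanent, so keep that batch for solution work.

For the next attempt, start with your untreated protein in degassed MES or HEPES at pH 6.5 to 7, ideally under nitrogen. Slowly add about 1.1 equivalents of copper per empty site, without vigorous stirring. Follow the blue band near 597 nm and stop when it plateaus, checking every ten minutes or so. Then add 1 mM EDTA to catch loose copper, desalt promptly and put it on the gold that day. Oxidize a test aliquot with ferricyanide before calculating how much copper you need, because reduced plastocyanin is colorless and can pass for apoprotein.

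If loading really needs long exposure, protect the surface thiol as a disulfide and release it with TCEP afterward, bearing in mind that blocking reagents can also reach the cysteine in an empty copper site. It may be simpler to separate the holoprotein from your original prep with a shallow anion exchange gradient, or to supplement the expression medium with copper. In the meantime, the half-loaded material should serve for voltammetry, with a smaller signal.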